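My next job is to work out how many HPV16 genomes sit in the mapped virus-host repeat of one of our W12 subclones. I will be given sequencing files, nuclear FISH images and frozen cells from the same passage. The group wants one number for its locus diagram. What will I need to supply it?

I can't rely on one breakpoint pair, one focus and matching viral and flanking depth, because W12 subclones harbor virus-only arrays even then. I'll look by fiber-FISH, keeping flankless fibers and distinguishing continuous viral tracks from spaced ones. Counting those fibers won't give me shares, so I also need a Southern blot of this passage. A non-cutter will reveal episomes, and a separate single-cutter must resolve junction fragments from genome-length ones. The diagram gets total copies times the junction fragments' portion of viral signal, marked as an approximate culture average.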